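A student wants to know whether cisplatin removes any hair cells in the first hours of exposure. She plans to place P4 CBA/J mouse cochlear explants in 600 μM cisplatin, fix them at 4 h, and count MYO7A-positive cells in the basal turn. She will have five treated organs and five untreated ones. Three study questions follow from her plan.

Question 1. What should she look at first when deciding whether her count will work?

Answer. She should look at the time between adding the drug and fixing, which is 4 h. In the basal turn of these explants, MYO7A remains a usable hair cell marker at that time, even at 750 μM cisplatin. Her lower dose falls within that range.

Question 2. When does the same count give a false result?

Answer. It fails after longer exposure. A full day in 500 μM cisplatin leaves MYO7A barely detectable in neonatal mouse explants, although nearly all the hair cells are still there. Survival then has to be scored from phalloidin and intact nuclei. Whatever drives that fading, her tissue is fixed before it interferes with counting.

Question 3. How should she obtain her answer?

Answer. She should proceed as planned. She counts MYO7A-positive cells along 100 μm of basal turn in each organ, divides the treated mean by the untreated mean, and reports that ratio as hair cell survival at 4 h.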